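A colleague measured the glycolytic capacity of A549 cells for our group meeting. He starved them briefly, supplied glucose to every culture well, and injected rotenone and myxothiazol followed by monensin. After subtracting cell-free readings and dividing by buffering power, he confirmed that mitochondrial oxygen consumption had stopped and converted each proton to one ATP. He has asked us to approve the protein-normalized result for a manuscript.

The arithmetic is sound, but stopping respiration does not establish that all remaining acid is glycolytic. This treatment can produce a signal without any sugar, tentatively a sixth of that with glucose, and his layout cannot reveal it.

Before approval, he should repeat the run with matched glutamine-only and pyruvate-only wells receiving every drug. The manuscript should give their apparent capacities (B), the glucose capacity (G) and B/G. It should also show G − B per experiment, labeled as an unvalidated sensitivity estimate, and retain the claims that hold under either value.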